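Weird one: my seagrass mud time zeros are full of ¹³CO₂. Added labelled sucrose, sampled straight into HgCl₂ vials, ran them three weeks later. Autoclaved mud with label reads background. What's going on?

My best bet is that the mercury didn't stop the biology, and your time zeros kept incubating for three weeks. Even a heavy dose can fail in seagrass mud, possibly because sulfide and organic matter bind mercury. The autoclaved control argues against labelled carbonate in your stock or an abiotic reaction, but can't test the kill.

The other candidate is real activity before the kill, since sucrose uptake starts within minutes. That should give a small signal compared with your later samples. If all time points look similar, suspect storage and treat the whole series as compromised.

To tell them apart, poison some mud as usual, add the label half an hour later, and run replicates immediately and after three weeks. Enrichment that grows confirms a failed kill. If both stay at background, shorten your handling and poison time zeros before labelling.

Next time, spin briefly, filter the water through 0.2 µm into poisoned, gastight vials without headspace, and refrigerate. Check this with a stored time zero. Also freeze 2 ml unpoisoned at every time point, including zero, and measure the remaining labelled sucrose. Each micromole lost can yield at most 12 µmol of excess ¹³C, so reject and report vials exceeding that beyond measurement error. Small failures can still pass.

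If you can't filter, inject slurry into sealed, helium-flushed vials with enough phosphoric acid to stay below pH 2, then measure the headspace. Try a small amount in a fume hood first, because acid releases H₂S, and carbonate mud builds pressure and dilutes your label.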